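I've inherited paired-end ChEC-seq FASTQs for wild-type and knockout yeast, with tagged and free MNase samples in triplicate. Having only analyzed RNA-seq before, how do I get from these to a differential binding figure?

You can treat this much like RNA-seq, counting cuts in promoters instead of reads in genes.

1. Run FastQC, trim adapters, and align to sacCer3 with Bowtie2. Keep properly paired reads with MAPQ of at least 10, excluding chrM and rDNA. Retain duplicates, since MNase repeatedly cuts the same positions.

2. Make CPM tracks with deepTools bamCoverage, using --Offset 1 --binSize 1 to mark cuts. Check that replicates agree and known targets stand above free MNase.

3. Count 5' read ends with featureCounts in windows from 400 bp upstream to 100 bp downstream of each TSS. If your factor binds outside promoters, use merged MACS peaks from both genotypes.

4. Keep windows enriched over free MNase in either genotype, then compare tagged samples in DESeq2. Don't subtract or divide by control counts, since a knockout can alter free MNase expression and cutting, mimicking a binding change.

5. Overlay the two genotypes' free MNase tracks. If they differ, compare gene sets by log2(upstream/end) within each library, using 500 bp upstream of the TSS and 500 bp centered on the transcription end site. Gene ends must be unbound and similarly accessible in both strains. Free MNase, scored separately, should be low and similar in both.

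6. Make an MA plot highlighting FDR below 0.05, alongside heatmaps sharing one scale and row order, plus an example locus.

Before starting, ask whether digestion times matched and whether there was a spike-in. If there was, use it for the size factors. Otherwise, describe changes as relative, because normalization hides a uniform loss of binding.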